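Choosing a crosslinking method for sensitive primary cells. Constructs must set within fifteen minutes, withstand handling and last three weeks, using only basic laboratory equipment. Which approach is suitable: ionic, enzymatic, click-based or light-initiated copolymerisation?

I'd choose click chemistry, specifically Michael addition between multi-arm PEG vinyl sulfone and a dithiol peptide. It needs only pipettes and an incubator, generates no radicals and gives a covalent gel that can last three weeks.

Start with 5% w/v four-arm 20 kDa PEG, react it with 1 mM cysteine-bearing RGD, then add the cells and enough protease-cleavable crosslinker to match the remaining vinyl sulfones. Cast in HEPES buffer at pH 7.6 to 8 and 37 °C. Time a cell-free gel first, raising the pH or polymer content if it's slow, and dissolve thiols just before use because they oxidise. If gels soften early, replace some peptide with PEG dithiol.

The others suit particular circumstances:

1. Ionic crosslinking is cheapest and best for rounded cells such as chondrocytes. Use 1.2 to 2% alginate in 100 mM calcium chloride for ten minutes, and avoid phosphate washes, which weaken it.
2. Enzymatic crosslinking is better when cells must spread quickly or form vessels. Try 10 mg/mL fibrinogen with 1 to 2 U/mL thrombin, adding aprotinin to the medium to slow degradation.
3. Light-initiated copolymerisation gives the best control of shape and timing, but needs a calibrated lamp and exposes cells to radicals, making it my last choice here.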